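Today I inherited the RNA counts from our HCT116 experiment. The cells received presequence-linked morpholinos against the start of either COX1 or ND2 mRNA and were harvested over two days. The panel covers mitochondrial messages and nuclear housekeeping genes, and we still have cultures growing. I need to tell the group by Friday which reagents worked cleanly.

A rushed verdict would call falling RNA toxicity, or steady RNA failure. Blocking COX1 can strongly deplete its message in cells without cleaving it, though not in isolated mitochondria. ND2 may behave differently. I will normalize each target to nuclear and untargeted mitochondrial transcripts, then judge silencing by labeling new proteins under emetine. I also need an internal-site COX1 morpholino, which should spare synthesis and RNA. Impaired translation is only the suspected cause, since labs see ribosome inhibitors lower, raise or spare this mRNA. I must check our own cells.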